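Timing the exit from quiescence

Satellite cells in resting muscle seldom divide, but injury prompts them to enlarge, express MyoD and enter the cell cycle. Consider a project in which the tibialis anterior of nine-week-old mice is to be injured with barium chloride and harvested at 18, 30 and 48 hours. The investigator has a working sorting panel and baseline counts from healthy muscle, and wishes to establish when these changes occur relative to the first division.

Use 10 µL of 1.2% barium chloride per muscle, and hold that volume constant across the time course. Volume governs both how many satellite cells live and how soon they divide. The familiar 50 µL injection is attractive because it damages the muscle thoroughly, but it causes massive stem cell loss by 18 hours and makes the survivors divide later. Even with 10 µL, expect to lose about half.

**Injection.** Provide anaesthesia and analgesia. Advance a 30-gauge needle on a microsyringe along the long axis, expel the dose over roughly ten seconds while drawing back, and wait briefly before removal. These handling details reflect custom.

**Pilot.** Sort uninjured muscles and muscles taken at 18 and 48 hours, recording total cells from each. Then calculate:

Remaining fraction = cells per injured muscle ÷ cells per uninjured muscle.

Muscles per sample = cells required ÷ conservative pilot yield.

Until local figures exist, allow 1,800 cells per muscle at 18 hours. A staining panel needing 5,000 cells then takes three muscles.

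**Histology.** Stain sections for Pax7 to distinguish true loss from poor extraction. Between a third and a half of the cells should persist at 18 hours, and far fewer warrants a review of delivery. Cut at several levels, because spared regions contribute resting cells that dilute the activated population. Better placement is the first remedy.

**Interpretation.** Ki67 should mark around one cell in five during the first two days and one in two by day four. It does not show that division is complete. Give counts with all percentages, since the timing applies only to survivors.

**Scope.** This guidance has a slim basis in young adult mice, and other volumes might work better, so let the pilot confirm it. The early differences fade within days. Consequently, 50 µL remains reasonable for late endpoints requiring complete fibre damage, but good regeneration cannot justify it for early work.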